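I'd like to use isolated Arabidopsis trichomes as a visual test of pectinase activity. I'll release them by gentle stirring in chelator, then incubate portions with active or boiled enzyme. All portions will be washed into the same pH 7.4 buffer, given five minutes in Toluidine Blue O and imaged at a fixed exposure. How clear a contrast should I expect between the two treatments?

Most people would ask whether pH differences might shift the dye's colour, but your common wash buffer removes that concern. I'm more interested in the short exposure of material that nothing has yet opened up. An agent held up at the surface produces little effect, however much target waits beneath. Entomologists see this when an oily insecticide seems harmless to psyllids until surfactant is included, which probably helps it across their waxy coat.

Your boiled-enzyme control is the vulnerable sample. Expect it to be mostly clear or faint, probably because its undamaged walls let dye in slowly. With so little colour to lose, you could conclude that the enzyme does nothing, or that the chelator has already removed the pectin.

Five minutes is enough for vortexed trichomes, but allow stirred ones about an hour. Add 20 µL of 0.02% dye to 20 µL of suspension and leave both treatments in the dark for at least that long, checking at two hours that their positive fractions are steady. Once the control is pinkish purple, paleness after active enzyme can suggest pectin removal, which you should verify with Ruthenium Red and a chemical assay.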